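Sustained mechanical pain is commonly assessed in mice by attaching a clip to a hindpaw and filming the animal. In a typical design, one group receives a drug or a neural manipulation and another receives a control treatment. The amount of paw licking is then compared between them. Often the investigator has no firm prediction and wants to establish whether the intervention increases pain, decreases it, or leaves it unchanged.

Time paw shaking as well as licking, and continue scoring after the clip is removed. Strong responders shake so much that licking may decline, which means that a licking score can fall under both sensitization and analgesia.

Record a baseline after dosing, about 60 seconds of pinch, and a fixed recovery period. Start with five minutes and verify in pilot animals that controls recover sooner. Log the onset and offset of every episode, and report seconds and bouts. Specify in advance that the main outcomes are clip-on shaking time, clip-on licking, and post-removal licking.

Increased shaking together with persistent licking in recovery signifies a stronger response. Analgesia requires diminished responding in an animal that moves normally and shows no replacement pain behavior.

Where one figure is required, use (shaking seconds + licking seconds) / observed seconds for the clip period, counting overlap once. This index is unvalidated and can conceal a switch, so display both components. Competition between the behaviors has not been tested directly, and each animal's bout timeline should be inspected for it.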